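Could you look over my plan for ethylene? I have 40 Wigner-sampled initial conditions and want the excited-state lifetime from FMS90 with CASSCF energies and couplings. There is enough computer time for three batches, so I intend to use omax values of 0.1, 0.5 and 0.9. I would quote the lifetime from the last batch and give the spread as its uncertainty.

Your decay curve arises as parent Gaussians spawn children on the lower state and pass amplitude to them. Each child needs an absolute overlap above omax with its parent when spawned, and below omax with existing functions after back-propagation. Your 0.9 batch makes the first condition severe, and your 0.1 batch does the same to the second. Either can lengthen the lifetime by withholding children, so the spread would not be a meaningful uncertainty. Spend the three batches on 0.4, 0.5 and 0.6, with identical starting conditions. Quote the middle result, and say whether its neighbors agree.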